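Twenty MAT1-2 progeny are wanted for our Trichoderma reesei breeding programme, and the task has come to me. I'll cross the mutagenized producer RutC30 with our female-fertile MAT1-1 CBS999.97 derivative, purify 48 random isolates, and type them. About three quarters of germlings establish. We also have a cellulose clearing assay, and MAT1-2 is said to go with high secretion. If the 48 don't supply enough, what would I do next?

Both my starting number and the tempting fallback, screening for secretion, take the size of the wanted class on trust. I only ever see offspring that live, and a much-mutated parent can make survival depend on what they inherit. If a class is depleted at that stage, a trait associated with it may concentrate it somewhat without making it common.

That describes MAT1-2 in this cross. It comes out at roughly a quarter, maybe because rearranged RutC30 chromosomes doom some spores, although the cause isn't settled. My 48 should contain about 13. If I then turned to the clearing assay, expecting the best colonies to be mostly MAT1-2, I'd fall short again. Even the top third of secretors is only about a third MAT1-2, and I'd have grown and assayed the rest just to discard them, wanted isolates included.

The bias is enrichment over a low baseline, so my next move should be more unselected isolates, counted from the whole-population frequency. At 0.27, about 74 in total give 20 on average, and 100 give 95% assurance. That means about 134 germlings altogether, or 70 beyond the 64 needed for my first batch. I'll freeze spare ascospores now, plate about 30 per water-agar plate, allow at least 48 hours at 30°C, and pick everything that germinates on each plate I use.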